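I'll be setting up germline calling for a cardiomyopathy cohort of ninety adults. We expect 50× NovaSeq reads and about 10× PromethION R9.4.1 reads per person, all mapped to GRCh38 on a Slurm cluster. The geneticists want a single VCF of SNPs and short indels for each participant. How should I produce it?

Decide first which reads the caller should see, because one of your inputs is close to its accuracy ceiling and the other is sparse and much less exact. When there is almost nothing left to fix, the answers changed by extra noisy evidence tend to be changed for the worse. Here that means Nanopore disagreements in homopolymers and short tandem repeats blurring clear NovaSeq genotypes. Your geneticists could review false frameshifts or miss a true one.

Make the VCF from Illumina alone, with Clair3 for example. A joint neural caller can't be trusted to ignore weak reads, even when trained on the same coverage mix. Adding 10× R9.4.1 can roughly triple the error at 30× Illumina, and at 50× you shouldn't expect an overall gain even from deeper Nanopore. The clear case for combining is Illumina below about 15×.

Experience elsewhere is mixed, so verify this with a Genome in a Bottle sample excluded from training and thinned to your depths. Run each platform alone and both together, then score SNPs and indels genome-wide and in repeats and duplications. Keep the Illumina-only workflow unless joint calling lowers the error for the variants your geneticists need.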